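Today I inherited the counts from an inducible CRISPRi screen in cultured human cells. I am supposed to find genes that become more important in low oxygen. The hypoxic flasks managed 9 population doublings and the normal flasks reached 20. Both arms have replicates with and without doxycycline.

I can't just divide by doublings, because depletion that plateaus would look hypoxia-specific. If plotting the arms' log2 fold changes shows curvature, I'll estimate each guide's doublings, n = m + log2((x + 0.5)/b), from culture doublings m and induced and mean uninduced counts per million, x and b. I'll align all induced samples by cyclic LOESS, rebuild counts from the aligned n* as b × 2^(n* − m), restore read totals and round. Before testing interactions I'll replot, coding exposure as on/off if the slope is near one. This could erase global differences, so I'll also measure individual knockdowns' growth.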